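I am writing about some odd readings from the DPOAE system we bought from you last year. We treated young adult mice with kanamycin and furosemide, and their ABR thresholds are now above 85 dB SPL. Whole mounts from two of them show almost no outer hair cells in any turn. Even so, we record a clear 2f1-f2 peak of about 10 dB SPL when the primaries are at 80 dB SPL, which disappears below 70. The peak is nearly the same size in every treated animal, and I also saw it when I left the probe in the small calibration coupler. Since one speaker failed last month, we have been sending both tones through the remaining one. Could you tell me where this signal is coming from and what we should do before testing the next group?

The peak is almost certainly intermodulation distortion from the remaining speaker. One driver playing two loud tones generates its own 2f1-f2, which is why the system uses two. Its presence in the coupler and its constant size show that it comes from the equipment, and your ABRs and histology indicate that the treatment worked.

Before testing the next group, please do the following:

1. Contact us to arrange repair or replacement of the failed speaker, then send each primary through its own channel and speaker.
2. Recalibrate both channels and run your full protocol in a coupler close to mouse ear canal volume. The peak should fall to the noise floor or near it.
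3. If it persists, clean the probe ports and check for amplifier or microphone clipping. If that fails, send us the coupler spectra, as the probe may need service.
4. Test an untreated mouse at L1/L2 of 65/55 dB SPL, where emissions should be strong, and ideally a freshly euthanized one after its emissions have faded.
5. Accept only responses at least 6 dB above both the noise floor and the coupler distortion at matching settings.

Please flag all recordings since the failure, including controls. The artifact cannot be reliably subtracted because it depends on phase and ear canal acoustics. If you cannot wait for the repair, rely on ABRs and hair cell counts.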